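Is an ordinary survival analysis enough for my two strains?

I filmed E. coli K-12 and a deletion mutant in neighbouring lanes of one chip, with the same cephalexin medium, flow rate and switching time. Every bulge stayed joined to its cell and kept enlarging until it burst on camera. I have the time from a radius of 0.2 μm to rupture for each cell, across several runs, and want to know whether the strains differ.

Yes, it is. Perfusion can distort these measurements when it tears bulges loose, leaving them to persist without growing, or when perfused cells are judged against agarose pads. Your bulges all stayed joined and grew until rupture, and your strains experienced identical flow. You therefore have no detachment outcome to model, and the parent strain is a suitable control.

Plot both survival curves from the times you have, give median lifetimes with bootstrap intervals, and use a rank-based test, since such times are usually skewed. Read a consistent difference across runs as a strain effect.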